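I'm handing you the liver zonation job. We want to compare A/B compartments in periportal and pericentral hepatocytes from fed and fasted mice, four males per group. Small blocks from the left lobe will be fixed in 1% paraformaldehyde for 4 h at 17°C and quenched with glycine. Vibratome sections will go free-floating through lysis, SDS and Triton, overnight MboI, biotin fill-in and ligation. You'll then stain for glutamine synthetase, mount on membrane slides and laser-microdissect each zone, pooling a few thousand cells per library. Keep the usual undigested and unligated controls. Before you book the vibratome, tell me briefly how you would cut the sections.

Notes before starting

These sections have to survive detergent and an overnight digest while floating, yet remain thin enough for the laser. They also have to let MboI reach the DNA. Ordinary Hi-C digests nuclei in suspension, whereas these remain embedded in fixed tissue. With hepatocyte nuclei around 10 µm across, a section of that thickness exposes nearly all of them at a face, while a 50 µm section buries most. A thick slice could therefore look perfect throughout and still give a poor library.

Does burial matter after SDS and a night with the enzyme? That can't be settled by geometry, and the answer is an empirical one from a small amount of work on mouse liver. MboI digestion generally falls off above about 10 µm. The same work shows that fragility is less troublesome than it sounds, as the fixation we are using gives 8 to 10 µm sections enough strength for free-floating processing. The price is cut nuclei, which is acceptable for pooled libraries if I collect about two profiles for each cell equivalent.

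I'll reply that I will cut at 8 to 10 µm in ice-cold PBS. I'll first take spare sections through the chemistry, looking on a gel for a shortened smear after MboI and a restored high-molecular-weight band after ligation.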